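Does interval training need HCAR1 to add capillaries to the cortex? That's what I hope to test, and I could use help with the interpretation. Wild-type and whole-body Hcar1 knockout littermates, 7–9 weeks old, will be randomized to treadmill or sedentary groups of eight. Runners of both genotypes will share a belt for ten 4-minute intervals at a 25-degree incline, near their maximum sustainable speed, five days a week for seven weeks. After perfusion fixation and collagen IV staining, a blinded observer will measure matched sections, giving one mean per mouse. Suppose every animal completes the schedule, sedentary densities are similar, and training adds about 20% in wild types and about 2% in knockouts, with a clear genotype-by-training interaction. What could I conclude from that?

My first thought is whether the knockouts simply trained less, since slower running could mimic a missing vascular response. But both genotypes share a belt and every animal finishes, so speed, incline and duration are matched. To explain 2% against 20%, the same workload would have to be a much weaker stimulus for knockouts. If they were less fit, it would actually be relatively harder for them, so I don't find unequal exercise persuasive.

Next I ask what the stain relies on. Collagen IV works as a vessel marker in tissue where each capillary has a continuous basement membrane that antibodies can reach, and where few empty sleeves remain from regressed vessels. Young, uninjured mouse cortex fits that description well. Fixation can mask the antigen, so retrieval needs to be consistent, but similar sedentary densities argue against a genotype difference in detection. An artefact would have to reveal a fifth more vessels only in trained wild types. That seems unlikely, especially if I count profiles or length, which are less sensitive than stained area to thicker walls.

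Then I consider where the receptor acts. The deletion is lifelong and affects the whole body, including adipose tissue, where HCAR1 restrains lipolysis. A circulating intermediary could therefore carry the effect. That limits what I can say about location, but it leaves the requirement for the receptor intact.

I would conclude that HCAR1 is needed for most or all of the increase in cortical capillary density produced by this training regimen in young mice. The interaction is the direct evidence, and the confidence interval around the 2% tells me how much response might remain. I would leave the claim that lactate acts directly on receptors at brain vessels for a tissue-specific deletion.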